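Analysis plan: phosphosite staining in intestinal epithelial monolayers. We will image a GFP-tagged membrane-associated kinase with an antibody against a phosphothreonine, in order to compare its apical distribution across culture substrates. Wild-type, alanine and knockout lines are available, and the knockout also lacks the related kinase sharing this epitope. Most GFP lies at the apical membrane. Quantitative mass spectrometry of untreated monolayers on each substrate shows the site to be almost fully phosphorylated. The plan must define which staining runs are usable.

Untreated wild type will be the positive control, with the alanine and knockout lines as negatives.

That choice would mislead if the phosphorylated form were a small, transient pool away from the bulk of the protein. The brightest membrane could then be correctly unstained, and we would need to trap the modified pool and perhaps use an antibody-recognized aspartate mimic to demonstrate detection. Here, nearly every molecule carries the phosphate in untreated cells. The abundant apical pool must therefore be phosphorylated, and staining should follow GFP. Neither trapping nor a mimic is needed.

1. We will blot wild-type, phosphatase-treated and alanine samples together, to confirm that binding depends on the phosphorylated site.
2. Each run will include untreated wild-type, alanine and knockout monolayers, fixed and stained together under conditions that preserve phosphorylation. A sample without primary antibody will measure secondary background.
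3. We will image all samples with identical, nonsaturating settings and check for bleed-through between channels.
4. We will define the apical region from GFP, or from an independent apical marker in the knockout, without viewing the antibody channel. We will then measure background-subtracted intensity and, in tagged lines, colocalization with GFP.
5. We will set acceptance thresholds from the separation of positives and negatives across independent pilot runs, and fix them before comparing substrates.
6. We will accept runs in which wild-type staining follows apical GFP and both negatives remain near background. We will reject runs in which wild-type membranes are blank or a negative reproduces the positive pattern.
7. For accepted runs, we will compare apical antibody intensity and its ratio to GFP across substrates, using independent cultures as replicates.

In this system, an unstained wild-type membrane indicates a technical problem, such as phosphate loss during handling, poor permeabilization or a masked epitope. We will correct it and repeat the run.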